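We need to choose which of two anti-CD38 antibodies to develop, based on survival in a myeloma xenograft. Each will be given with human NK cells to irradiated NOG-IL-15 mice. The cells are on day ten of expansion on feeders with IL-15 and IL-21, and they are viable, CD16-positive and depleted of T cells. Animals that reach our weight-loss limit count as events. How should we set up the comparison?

A hasty survival curve could count mice made ill by the NK cells as antibody failures. The remedy follows from how those events arise.

Feeders and cytokines leave NK cells highly activated. Injected in that state, they can release IFN-γ and cause weight loss within 24–48 hours. This usually passes, but irradiation worsens it, and with some donors it is severe. A wash removes the cytokines without calming the cells, so activation must subside in culture. Because the host supplies human IL-15, cells deprived of cytokines beforehand regain support on arrival. The procedure is therefore as follows.

1. Finish about fourteen days of a first expansion, growing extra to cover losses.
2. Give the mice 0.9 Gy four days before transfer.
3. Two to four days before transfer, wash the cells and reseed in RPMI with 10% serum, adding no cytokines then or later. Start with 48 hours at one million per mL.
4. Confirm that CD69 has fallen while viability, CD16, NKp46 and NKG2D have held.
5. Wash and inject ten million cells intravenously. Weigh beforehand and daily, applying humane endpoints.

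Antibody-dependent killing appears to survive this rest, but the evidence comes from one laboratory, and IFN-γ is not proven to cause the illness. Pilot each donor in irradiated mice, looking for steady weight, little or no plasma human IFN-γ, and human CD45⁺CD56⁺ cells at three weeks. If activation or weight loss remains, rest for four days or change donors.

Then compare untreated mice, NK cells alone, each antibody alone and each combination. NK cells may control the tumor themselves, and mouse myeloid cells also engage human antibodies. To credit a difference to human NK cells, use Fcγ receptor knockout hosts that also express human IL-15.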